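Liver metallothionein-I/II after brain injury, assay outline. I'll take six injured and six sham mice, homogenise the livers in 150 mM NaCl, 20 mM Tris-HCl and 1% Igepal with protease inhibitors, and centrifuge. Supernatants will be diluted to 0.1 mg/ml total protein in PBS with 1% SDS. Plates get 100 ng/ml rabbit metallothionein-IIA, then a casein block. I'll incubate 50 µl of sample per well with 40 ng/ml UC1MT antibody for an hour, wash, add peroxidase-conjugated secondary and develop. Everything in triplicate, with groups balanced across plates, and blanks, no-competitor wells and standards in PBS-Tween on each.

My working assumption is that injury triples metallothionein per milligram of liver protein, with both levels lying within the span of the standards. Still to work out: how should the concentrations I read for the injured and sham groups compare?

As written, the assay is unlikely to show the threefold difference. Both groups will probably read falsely high and much closer together, possibly beyond the top standard.

The reason is the diluent. Samples meet the antibody in 1% SDS, whereas standards meet it in PBS-Tween. Even if adding antibody halves the concentration, 0.5% SDS for an hour is enough to denature much of the antibody, and it may also strip casein and coated metallothionein from the plastic. The sample protein offers no protection: at roughly 1.4 g SDS per gram, 0.1 mg/ml protein takes up about 0.14 mg/ml of the 10 mg/ml present. The small Igepal carry-over won't neutralise it either.

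This is a competitive assay, so less antibody on the plate is read as more metallothionein. Any binding lost to SDS will therefore be counted as analyte. Having the same SDS in both groups does not preserve their ratio, because it pushes both towards the blank, where the curve is flat and real differences disappear. Triplicates and balanced plates will only reproduce the bias, and no-competitor wells in PBS-Tween won't reveal it.

Changes before running the study samples:

- Dilute the supernatants in PBS-Tween without SDS. If SDS is needed for sample treatment, remove it or dilute it to a level the antibody tolerates before the incubation.
- Make standards and no-competitor wells in the same final buffer as the samples, ideally with metallothionein-free liver extract at matching protein concentration. Simply adding 1% SDS to the standards would probably flatten their curve too.
- Compare no-competitor wells with and without SDS, then check spike recovery and that diluted liver extract runs parallel to the standards.

Once those checks pass, injured livers should give lower absorbance than shams and about three times the interpolated concentration.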